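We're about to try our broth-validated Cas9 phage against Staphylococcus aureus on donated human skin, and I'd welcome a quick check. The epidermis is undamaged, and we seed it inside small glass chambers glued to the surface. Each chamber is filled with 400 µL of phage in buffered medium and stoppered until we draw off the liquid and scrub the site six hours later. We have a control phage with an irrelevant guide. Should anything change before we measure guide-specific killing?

You can go ahead with your liquid formulation. Plain liquid becomes a problem when a thin film dries on open skin, probably before the bacteria can express enough Cas9. Your filled, stoppered chambers keep them wet until sampling, so no gel is needed.

Give replicate chambers equal doses of targeting or control phage, and include medium alone. Pool each chamber's liquid with its scrub so that detached survivors are counted, then dilute and plate. Guide-specific killing is the control phage's mean log₁₀ CFU minus the targeting phage's.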